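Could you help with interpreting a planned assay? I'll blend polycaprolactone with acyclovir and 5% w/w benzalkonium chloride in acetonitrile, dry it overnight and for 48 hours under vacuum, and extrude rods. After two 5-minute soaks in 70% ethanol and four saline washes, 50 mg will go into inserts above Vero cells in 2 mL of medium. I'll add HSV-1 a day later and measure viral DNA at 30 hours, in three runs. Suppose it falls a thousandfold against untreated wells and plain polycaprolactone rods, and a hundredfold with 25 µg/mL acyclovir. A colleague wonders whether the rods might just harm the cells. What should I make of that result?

The 5% benzalkonium chloride is what stands out. A 50 mg sample contains 2.5 mg, which would give 1,250 µg/mL if it all entered 2 mL of medium. This membrane-disrupting surfactant harms cultured cells at roughly a few to ten µg/mL, so release of just 1% would be enough. Vacuum drying will not remove it, and brief washes mainly strip the surface, leaving the interior to leach for a day before infection and 30 hours afterwards. The insert does not hold back dissolved surfactant.

Your colleague is therefore probably right that the cells will be harmed. Dead or damaged Vero cells make little viral DNA, and benzalkonium can also inactivate HSV-1 directly by disrupting its envelope. Either could produce a thousandfold fall with no contribution from acyclovir. Plain polycaprolactone rods control for neither effect, and outperforming free acyclovir is just what a toxic rod could do.

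I would add benzalkonium-only rods, processed identically, and acyclovir-only rods. Measure viability and inspect the monolayers in uninfected wells over the full 54 hours, and assay acyclovir in the medium. If the benzalkonium rods are toxic, reduce or omit the surfactant. If the cells stay healthy, compare the rods to separate direct virus inactivation from acyclovir's effect. As it stands, the result would not demonstrate useful antiviral delivery.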